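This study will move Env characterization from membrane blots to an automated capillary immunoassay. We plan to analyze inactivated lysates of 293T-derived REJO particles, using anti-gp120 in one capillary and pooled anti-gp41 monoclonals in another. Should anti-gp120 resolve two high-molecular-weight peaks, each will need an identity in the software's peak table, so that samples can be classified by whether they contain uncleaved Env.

No peak will be assigned to gp120 solely because the pool fails to detect it. On conventional Westerns of this material, a seven-monoclonal cocktail reacts strongly with free gp41 and with neither doublet band, yet the membrane-proximal gp41 antibody 2F5 reacts weakly with the upper band. Whether this carries over to capillaries is unsettled.

We will therefore begin by adding a 2F5 capillary, titrated for the instrument, and checking it against a parallel membrane blot probed with 2F5 at 2 µg/ml. Both formats will include Env-free particles and a gp160 reference diluted to match the larger species in anti-gp120 signal. Traces will be inspected by eye so that automatic thresholds do not discard a small peak.

Detection of the matched reference by the pool, with no corresponding sample peak, will count against precursor. Peak areas will not be converted to percent cleavage. If the pool misses the reference, and 2F5 gives similar, specific signals for reference and sample, we will classify the larger species as probably containing gp160.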